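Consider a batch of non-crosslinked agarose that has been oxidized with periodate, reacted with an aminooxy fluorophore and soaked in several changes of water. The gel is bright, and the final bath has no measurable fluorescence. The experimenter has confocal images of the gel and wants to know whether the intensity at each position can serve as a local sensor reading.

Write the signal as B + F, the contributions of bound and free dye. Periodate activates only chain ends, so B is small and even a little residue matters. A bath measures only what escaped. With slow release, it can look blank while F rivals B.

To separate the terms, bleach a 10 µm spot, destroying a fraction k of both.

1. Before bleaching, Ipre = B + F.
2. Immediately afterward, I₀ = (1 − k)(B + F).
3. Diffusion replaces only free dye, so eventually I∞ = (1 − k)B + F.
4. Therefore, (I∞ − I₀)/(Ipre − I₀) = F/(B + F), the mobile fraction.

Weeks in water may not eliminate F, whereas dissolving the network probably releases it. For 150 mg dry agarose, dissolve completely in 20 mL DMSO, add acetone until precipitation ends and soak the filtered solid overnight in 200 mL acetone. Rinse, dry and recast it.

Follow several bleached spots for 500 seconds, extending one to 1–2 hours, alongside a water-washed control. Purify again unless the fraction is indistinguishable from zero. Evidence covers few dyes, so check yours.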